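Can something be present and still go uncounted? Clone an evenly mixed pool of synthetic DNA designs into bacteria, and many may become rare or disappear. The reason is unresolved, and picking extra colonies brings few of them back.

Similarly, when gene copies are counted with one PCR primer pair, a variant beneath a primer can silence one copy. Every repeat then returns the same convincing number, one too low. Both procedures recover their inputs unequally.

**Exercise**

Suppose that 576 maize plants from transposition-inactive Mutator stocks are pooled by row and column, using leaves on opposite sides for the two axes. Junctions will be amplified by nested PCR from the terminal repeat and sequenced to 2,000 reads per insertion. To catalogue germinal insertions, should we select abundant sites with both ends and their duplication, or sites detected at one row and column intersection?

**Solution**

Asking for abundance and completeness presumes that every member of a mixture is retrieved about equally. Where retrieval depends on identity, that demand excludes genuine members. A poorly copied junction resembles the lost design or silent gene copy, so the first rule would leave real mutations uncatalogued.

Choose the intersections. Even the two ends of one insertion often differ more than tenfold, probably because of their differing sequences, and around one site in four may lack an end altogether. Each insertion's yield is nevertheless repeatable between pools. Repetition cannot correct a copy count, but here we need only presence in two independent leaf lineages.

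Add the ends together, normalize for pool size, and call anything above unrelated-pool background in exactly one row and one column. Do not insist on twofold agreement, since tenfold differences occur. Treat single-axis sites as probably somatic.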